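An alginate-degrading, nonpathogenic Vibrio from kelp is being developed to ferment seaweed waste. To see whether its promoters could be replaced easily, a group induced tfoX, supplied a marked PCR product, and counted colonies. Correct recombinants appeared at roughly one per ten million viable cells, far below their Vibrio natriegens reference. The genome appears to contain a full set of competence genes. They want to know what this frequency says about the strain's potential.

Start from the measurement: f = resistant colonies / viable cells, with both corrected for dilution and plated volume. Each recombinant requires a competent cell, surviving donor DNA and successful integration. Roughly,

f = P(competent) × P(intact DNA enters, given competence) × P(integration, given entry).

A low product cannot identify its small factor. Deleting the nuclease gene dns addresses donor survival, but uptake and integration also require comEA, comEC and comM. These need QstR as well as TfoX, and qstR often depends on quorum sensing. Inducing tfoX therefore supplies only one of two inputs.

It follows that the cheap first test is to supply both. Place qstR behind tfoX in one inducible operon, keeping tfoX because QstR alone achieves little. Compare empty vector, tfoX and tfoX-qstR in the isolate and the reference, holding donor at 300 ng with strain-matched 3 kb arms.

Because the factors multiply, compare replicates in logarithms:

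G = mean log10 f(tfoX-qstR) − mean log10 f(tfoX).

Record a zero as f < 1/N, where N is the number of viable cells screened. A large G suggests QstR was limiting, and values above 2 are possible in a weak transformer. Strong transformers should give G near zero, while strains yielding nothing may remain negative.

If f stays low, move upstream. A dim LuxR-responsive reporter in dense culture suggests cells stuck in their low-density state. Only then try deleting luxO, and recheck growth and fermentation because many genes respond.

If that fails or does not apply, compare induced and uninduced competence transcripts. Broadly silent genes favor another host, however complete the genome. Normal induction directs attention to Dns.

Since f describes one selected marker, multiplex work needs a separate measurement of unselected co-transformation. These rescues have narrow support and have not been compared with dns deletion, so measure G rather than assuming it.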